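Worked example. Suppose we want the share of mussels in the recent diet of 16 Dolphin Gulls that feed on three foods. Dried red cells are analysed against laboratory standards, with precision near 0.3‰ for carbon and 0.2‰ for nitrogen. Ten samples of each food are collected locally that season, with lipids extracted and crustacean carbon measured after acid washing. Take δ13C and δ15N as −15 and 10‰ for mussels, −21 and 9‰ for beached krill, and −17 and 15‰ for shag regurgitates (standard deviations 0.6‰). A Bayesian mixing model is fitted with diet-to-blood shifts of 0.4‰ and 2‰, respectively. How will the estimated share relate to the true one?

I first wonder whether these foods are distinct enough to separate. Mussels differ from krill by 6‰ in carbon and from regurgitates by 5‰ in nitrogen, and they sit about 4.4‰ from the line joining those two. Overlap would matter if that distance approached the 0.6‰ scatter, but it is seven times larger, and each source mean is known to about 0.2‰. Two isotopes can resolve this triangle well.

Next I ask what the preparation does besides its intended job. Acid removes carbonate but can also alter nitrogen, which is harmless here because the washed material is used for carbon. Lipid solvents also remove some nitrogenous compounds and can raise δ15N by a few tenths to roughly 1‰. Drying removes water with little effect on either ratio, and red cells are lean enough to need no extraction. Decay on the beach or partial digestion may alter the foods, but the gulls eat them in that state too. From the triangle, a 0.5‰ nitrogen error shared by all foods moves the mussel share by about six percentage points, so preparation should cause only a modest shift.

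That leaves the assumed diet-to-blood shifts, whose errors will not average out across 16 birds. Both are reasonable for avian blood. Being wrong by 0.5‰ in carbon would move the share by about nine points, and erasing the distinction between a major and a minor food would take an implausible error of around 2‰.

I therefore expect the estimate to track the true mussel share, to within roughly ten percentage points, with some pull toward the middle if the truth is near zero or one. I would include uncertainty in the shifts and read the result as the share of assimilated food, mainly protein, over the preceding several weeks.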